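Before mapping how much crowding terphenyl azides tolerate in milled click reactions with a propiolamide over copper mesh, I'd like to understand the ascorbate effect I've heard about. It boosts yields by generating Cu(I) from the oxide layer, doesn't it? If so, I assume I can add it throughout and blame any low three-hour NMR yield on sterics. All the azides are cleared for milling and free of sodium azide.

That mechanism is plausible, but ascorbate might instead help grind fresh metal bare; the etching it causes fits both. The effect itself is solid for a bulky tetraphenylethene pair: about triple the three-hour yield, then more than double again by eight hours. Three hours could therefore suggest a false steric limit even with ascorbate. Terphenyls need not gain equally, so mill each at 0.025 mmol with and without 1.0 equivalent of sodium ascorbate, taking internal-standard yields at three and eight hours. Mark an azide as beyond the mesh's reach only if both eight-hour yields stay low.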